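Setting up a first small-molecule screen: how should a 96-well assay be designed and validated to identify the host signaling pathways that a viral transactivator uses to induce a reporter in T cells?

I would use a Jurkat line carrying a stable pathway-responsive firefly luciferase reporter, a constitutive Renilla control and a doxycycline-inducible transactivator. Induction lets you add compounds before signaling starts. Bulk transfection followed by plating is quicker to establish, but noisier.

Start with 50,000 cells in 100 µL per well in white plates, filling the perimeter with medium. Add compounds an hour before induction, hold DMSO at 0.1%, and read at the earliest strong response, usually 8 to 24 hours. An annotated library at 1 and 10 µM, with several unrelated inhibitors per pathway, makes hits easiest to interpret.

Give every plate uninduced, induced vehicle and known inhibitor wells, such as TPCA-1 for NF-κB. Before screening, run control plates on three days, aiming for Z′ above 0.5, CVs below 15% and at least fivefold induction. Then screen in duplicate with a parallel viability assay, taking 50% inhibition with over 80% viability as a starting cutoff.

Retest hits in eight-point dose responses, check that transactivator levels hold, and counterscreen against constitutive firefly to catch luciferase inhibitors. Stimulating with TNF or PMA/ionomycin shows whether the affected step is shared with normal signaling. Assign a pathway only when unrelated inhibitors, genetic knockdown and an endogenous target gene agree.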